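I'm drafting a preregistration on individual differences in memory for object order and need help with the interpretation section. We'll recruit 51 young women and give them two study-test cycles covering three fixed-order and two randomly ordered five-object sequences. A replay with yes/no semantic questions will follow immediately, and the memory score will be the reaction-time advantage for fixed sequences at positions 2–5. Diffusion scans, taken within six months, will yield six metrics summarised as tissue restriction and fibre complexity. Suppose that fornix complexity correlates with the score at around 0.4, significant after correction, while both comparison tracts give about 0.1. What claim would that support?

It would support the claim that, in young women, greater fornix fibre complexity is moderately associated with better memory for object order, as expressed in faster responses to predictable items. With 51 participants, a correlation of 0.4 has a 95% interval of roughly 0.14 to 0.61, so its strength would be loosely estimated.

The score suits that claim because the random sequences share the object familiarity, semantic decisions and motor demands, while positions 2–5 are where learned order permits anticipation. The scanning gap would matter if participants' tract measures changed rank substantially, but white matter is fairly stable over six months in young adults, and small changes would tend to weaken the correlation.

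The weak comparison correlations favour a fornix relationship over a general white matter one. To say formally that it is stronger in the fornix, preregister direct comparisons of the dependent correlations, such as Steiger's test, and make that sentence conditional on the result. The main association stands either way.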